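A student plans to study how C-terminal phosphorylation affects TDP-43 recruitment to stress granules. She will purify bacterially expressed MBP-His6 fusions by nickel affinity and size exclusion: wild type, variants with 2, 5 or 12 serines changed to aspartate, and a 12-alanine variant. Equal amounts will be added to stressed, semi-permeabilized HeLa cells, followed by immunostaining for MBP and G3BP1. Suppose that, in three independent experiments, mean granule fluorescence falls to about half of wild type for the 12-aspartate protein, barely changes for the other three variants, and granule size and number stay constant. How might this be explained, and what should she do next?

My first question is what separates these proteins besides the substitutions. They share the MBP epitope, so detection should largely cancel, and unchanged granules argue against a smaller target. Preparation quality needn't cancel, since variants can differ in bound RNA or aggregation. However, size exclusion removes large aggregates, and an artefact would have to halve recruitment for just one of five proteins. That seems unlikely if their gels and A260/A280 ratios agree.

I also wonder how well aspartate represents phosphoserine, which is larger and carries nearly twice the charge. That could change how many modified sites are needed, so the inactive five-aspartate variant doesn't show that five phosphates would be harmless. It doesn't undermine the comparison among these proteins, and real phosphates would probably act in the same direction.

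My reading is that sufficient negative charge weakens the low-complexity domain interactions that hold TDP-43 in granules. The normal 12-alanine result points to added charge rather than lost serines. Next she should compare phase separation and RNA binding in vitro, then test recruitment of casein kinase 1δ-phosphorylated wild type against mock-treated and phosphatase-treated protein, mapping the sites by mass spectrometry. Finally, she should confirm the effect in intact cells.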